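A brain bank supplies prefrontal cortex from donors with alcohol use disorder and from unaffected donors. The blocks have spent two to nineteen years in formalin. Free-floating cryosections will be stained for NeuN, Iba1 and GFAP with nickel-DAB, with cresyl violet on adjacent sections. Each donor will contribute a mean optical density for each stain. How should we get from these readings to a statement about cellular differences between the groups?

Color forms where antibody binds an accessible epitope. As a rough model, write

I = k × P × A(t),

where I is background-corrected intensity, k reflects processing, P is protein abundance, and A is detectability after t years in formalin. Identical processing cancels k, leaving

I₁/I₂ = (P₁/P₂) × A(t₁)/A(t₂).

A raw group ratio therefore mixes biology with storage.

First, A must stay well above zero, since no adjustment recovers absent signal. A belongs to the individual antibody, so choose by performance in equally old tissue. Although both are monoclonal, rabbit anti-NeuN Abcam ab177487 works at one year but tends to fail from five, while mouse ab104224 can work at twenty. Start with ab104224 at 1:5,000.

Second, the detectability ratio cancels when durations match. Otherwise, approximate it by fitting donor intensity = b₀ + b₁(group) + b₂(years).

Third, each stain needs its own fit. NeuN, Iba1 and Nissl tend to fade while GFAP can darken, so dividing by cresyl violet cannot correct them all.

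These patterns have limited support and differ between laboratories. Test them on your two-year and nineteen-year blocks first.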